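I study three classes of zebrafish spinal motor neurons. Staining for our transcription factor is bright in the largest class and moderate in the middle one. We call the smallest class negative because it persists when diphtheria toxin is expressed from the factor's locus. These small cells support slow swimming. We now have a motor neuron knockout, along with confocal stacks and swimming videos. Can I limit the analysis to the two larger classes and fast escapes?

Include the small cells and slow swimming. A weakly active locus may supply useful amounts of factor without making a lethal dose of toxin. Measure the transcript in control small cells by fluorescent in situ hybridization, subtract background, and check against knockout tissue. If it is present, and size follows expression, predict that deletion makes even these cells smaller. Compare matched spinal segments, and score the speed and regularity of slow bouts, since impaired fish may still swim. This expectation comes from one factor in mouse retina, so estimate magnitude with a pilot.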